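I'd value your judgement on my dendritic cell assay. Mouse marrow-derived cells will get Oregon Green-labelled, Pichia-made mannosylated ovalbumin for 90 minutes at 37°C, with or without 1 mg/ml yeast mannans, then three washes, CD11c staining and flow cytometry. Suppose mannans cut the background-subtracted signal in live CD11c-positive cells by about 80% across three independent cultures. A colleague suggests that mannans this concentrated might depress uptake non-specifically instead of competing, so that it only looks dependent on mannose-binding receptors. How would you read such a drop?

Consider what a dendritic cell experiences over these 90 minutes. Its mannose receptors cycle between the surface and endosomes every several minutes, releasing cargo in acid and returning for more, while macropinocytosis takes in a little of everything. With mannan present, each returning receptor meets a large excess of competing ligand. Labelled ovalbumin then enters mainly in bulk fluid, so a large but incomplete drop is expected.

For non-specific depression to explain the result, the cell would have to lose about four fifths of its uptake capacity while remaining alive. Mannan at 1 mg/ml is a polymer at roughly tens of micromolar, adding negligible osmotic pressure and very little viscosity. It is an ordinary competing concentration, and the live gate excludes overt toxicity.

The cell might instead sense mannan, or contaminating endotoxin or glucan, and begin to mature. Maturation does reduce endocytosis, but that shutdown develops over hours, and the early response is often a brief increase in macropinocytosis. Without a long pre-incubation, the cell should still be actively endocytic through most of this exposure, making an 80% loss by that route unlikely.

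During washing and staining, cold cells largely stop trafficking and retain what they have internalised. Oregon Green, with a pKa near 4.7, dims somewhat in lysosomes but remains bright in earlier endosomes. Mannan would have to redirect the cargo or acidify those compartments drastically to mimic a fivefold fall, and there is little reason to expect either.

The drop is therefore best read as competition, with roughly 80% of the signal depending on mannan-inhibitable, mannose-binding receptors. The remainder probably reflects fluid-phase uptake or incomplete blockade. The experiment does not single out CD206 from other lectins. Unchanged Lucifer yellow uptake with mannan would answer the colleague directly, but the reading is reasonable without it.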